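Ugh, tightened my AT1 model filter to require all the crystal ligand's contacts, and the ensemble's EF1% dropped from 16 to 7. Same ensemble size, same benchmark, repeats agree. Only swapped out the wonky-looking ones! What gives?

Most likely some of the wonky ones were your best screeners. You dock into the empty pocket, so one refined around a flipped ligand or a missing contact can suit other actives well. Requiring every crystal contact selects pockets moulded around one pose, so you have the same number of models but fewer distinct shapes. With repeats agreeing, docking randomness is an unlikely explanation.

The quickest check uses scores you already have. List the actives that fell out of the top 1%, group them by scaffold and see which model gave each its best score in the old ensemble. If they mostly relied on discarded models and look unlike the crystal ligand, that's your answer. Overlay those models and you may find that just one or two side chain positions made the difference.

If the actives score about as well as before but decoys have overtaken them, suspect the replacements instead. When you take the best score across an ensemble, one pocket that flatters everything can swamp the top of the list. See whether the leading decoys come from one or two new models, and recalculate with each left out. Drop any offenders, or normalise scores within each model before combining them.

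For the next run, go back to the old ensemble and drop the contact filter, even for the usual Arg167 anchor. Reject models for real defects, such as severe clashes or bad backbone geometry, then cluster the best-scoring 25 or so by interaction fingerprint, starting at a Jaccard distance of 0.6. Benchmark each cluster's top scorer, including singletons and flipped poses, alongside the crystal, which can beat even near-native models. Odd poses aren't necessarily better or physically right, so let the benchmark choose models that recover complementary actives. Swap one at a time so you can see what each costs you.

Keep some scaffolds out of that selection as a final test, and watch EF5% or logAUC too, since EF1% can hinge on a handful of compounds even when repeats agree. If nothing beats the original ensemble, screen with it, wonky members included.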